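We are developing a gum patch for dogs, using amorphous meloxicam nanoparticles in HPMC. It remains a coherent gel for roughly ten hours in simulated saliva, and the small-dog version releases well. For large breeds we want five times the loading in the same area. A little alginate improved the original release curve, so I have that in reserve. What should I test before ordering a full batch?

First check whether the large-dog patch releases fewer micrograms than the small-dog one. Crowded amorphous particles can dissolve faster than drug leaves a long-lived gel, probably causing precipitation inside it. This is not established for meloxicam, so cast a few patches at each strength and compare cumulative mass per area over four hours.

If the stronger patch falls behind, try hydroxypropyl or pregelatinized starch, confirm that it disintegrates sooner, and repeat at full loading. Do not rely on alginate or a new plasticizer. Benefits at low loading may vanish while the gel still persists.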